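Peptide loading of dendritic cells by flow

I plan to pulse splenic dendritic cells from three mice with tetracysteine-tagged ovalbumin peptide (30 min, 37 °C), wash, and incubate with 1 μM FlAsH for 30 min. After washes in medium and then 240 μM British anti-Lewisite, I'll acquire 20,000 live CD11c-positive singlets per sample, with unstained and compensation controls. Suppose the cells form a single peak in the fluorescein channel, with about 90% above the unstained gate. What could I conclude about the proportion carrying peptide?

Let's start with what the gate measures. Unstained cells tell us where autofluorescence ends, so a cell above that line has retained FlAsH. To call it peptide-positive, we need to know that a cell given FlAsH without peptide would have stayed below the line, and none of our controls tells us that.

FlAsH prefers the tetracysteine motif, but it also binds closely spaced thiols in cellular proteins and sticks to hydrophobic sites. Could that be large enough to matter? As a rough estimate, a pulsed cell might carry ten thousand to a few hundred thousand peptides on its MHC, plus some in endosomes. The same cell has hundreds of millions of protein cysteines or more, and the dye crosses membranes to reach them. Retention at even a tiny fraction of those sites could match or exceed our signal. The 240 μM British anti-Lewisite wash will strip much of the weak binding, but we would need almost complete removal to return to autofluorescence. Gating on live cells removes brightly stained dead ones, but leaves this background.

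So we should expect unpulsed, FlAsH-treated cells to shift above the unstained gate too, quite possibly as far as the pulsed cells. The single peak doesn't help us, because uniform loading and uniform background both produce one, and the 90% may simply describe where our gate cuts its lower tail.

We can conclude that about 90% of the cells have detectable FlAsH fluorescence, probably largely background, but we can't say what proportion carries peptide. We need cells given no peptide or untagged peptide, then stained and washed identically, and we should look for a dose-dependent shift above them. If the peaks overlap, we should switch to a directly labelled or biotinylated peptide or, if the epitope is SIINFEKL on H-2Kb, an antibody against that complex.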